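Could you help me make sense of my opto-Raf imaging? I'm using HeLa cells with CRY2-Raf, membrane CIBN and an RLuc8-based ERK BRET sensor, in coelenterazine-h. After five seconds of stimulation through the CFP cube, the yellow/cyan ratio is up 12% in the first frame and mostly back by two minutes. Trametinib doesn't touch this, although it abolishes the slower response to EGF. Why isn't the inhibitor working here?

Trametinib is probably working, given that it blocks EGF. A jump that peaks immediately suggests an illumination artifact. Your CFP cube delivers light near 440 nm, which can dim RLuc8/coelenterazine-h emission for up to about two minutes. Cyan falls more than yellow, mimicking ERK activation. Check the raw channels:

- If cyan dips and recovers, this suppression is the likely cause. Imperfect background subtraction or sequential channel acquisition can skew the ratio further, so subtract background frame by frame and capture both channels simultaneously if possible.
- If counts rise, especially yellow, suspect afterglow from plastic, medium or optics. Flash a cell-free dish without substrate. If it glows, try glass and phenol red-free medium.

Confirm by flashing sensor-only cells with substrate present. Then try about 100 ms through a narrow 490 nm filter, which still activates CRY2 while sparing the reporter. Use the lowest dose that recruits CRY2-Raf, and check that sensor-only and matched trametinib traces stay flat. If no slower response emerges, recheck recruitment and blot for phospho-ERK after five minutes of repeated pulses.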